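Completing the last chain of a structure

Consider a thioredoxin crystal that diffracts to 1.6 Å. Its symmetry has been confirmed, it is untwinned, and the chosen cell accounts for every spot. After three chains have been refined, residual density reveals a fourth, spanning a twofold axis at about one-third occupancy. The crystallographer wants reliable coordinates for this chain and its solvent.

Such data arise when sites hold one orientation, its symmetry mate or nothing. Their average remains overlapped at any contour. Temporarily triple an axis along which these states pack without clashes, reindexing as (3h, k, l) for a. Include the fourth chain once, fully occupied, and keep three identical translated copies of each ordered chain. Crucially, extend the existing free-R flags to unmeasured reflections, so that REFMAC5 fills them in and separates the densities. Rebuild, checking geometry because this map is model-biased. Collapse to the true cell, restore 0.33 occupancy, refine and validate before deposition.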